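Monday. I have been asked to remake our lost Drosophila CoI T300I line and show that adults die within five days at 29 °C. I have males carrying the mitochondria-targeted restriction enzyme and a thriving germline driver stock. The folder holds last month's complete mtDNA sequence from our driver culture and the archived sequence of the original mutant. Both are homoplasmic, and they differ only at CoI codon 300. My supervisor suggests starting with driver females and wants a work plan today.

What could make a correct remake look healthy? That happens when the donor's mtDNA lacks a second variant that the original carried. T300I needs leucine at CoIII residue 109 to be lethal, and the proline found in most stocks rescues it. A donor's health says nothing about which it has.

Here, though, our own driver culture matches the original mutant everywhere except the site I am going to change. It therefore has the same CoIII, and there is no other mitochondrial difference to worry about. I have no reason to hunt for another donor or sequence more stocks. I will do as my supervisor suggests.

First, I will collect virgin driver females and cross them to the enzyme males. Their daughters will express the enzyme in the germline, where it cuts mtDNA with an intact recognition site.

Second, I will mate plenty of those daughters, because most will be sterile, and found separate lines from the rare female offspring. I will keep everything at a cool, permissive temperature.

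Third, I will sequence the target region. Different changes can destroy the cutting site, so I need to pick out T300I and confirm that it is homoplasmic. If a silent mutant turns up, I will keep it as my control. Otherwise the driver lineage will do.

Fourth, I will backcross mutant and control females to males of one stock, removing the transgenes and giving both lines the same nuclear background.

Fifth, I will move a few vials of age-matched adults of each line to 29 °C and count deaths daily. I expect the mutants to die within five days while the controls live on.

Finally, once that pilot behaves as expected, I will run the full survival assay with replicate vials. I can set up the first cross this week.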